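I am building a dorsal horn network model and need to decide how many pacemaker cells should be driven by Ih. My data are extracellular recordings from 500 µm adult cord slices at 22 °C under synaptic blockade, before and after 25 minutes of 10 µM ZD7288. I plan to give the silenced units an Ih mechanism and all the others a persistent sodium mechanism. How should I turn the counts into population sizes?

Those counts would probably give your model too few Ih-driven cells. Almost complete block in such slices can take 70–90 minutes, so your survivors may include many dependent neurons that still had current left. No established correction factor recovers them.

Collect new recordings with synaptic blockade maintained and ZD7288 present for 90 minutes. Among regular units active before addition, find the fraction whose rate during minutes 85–90 is at most a fifth of control. Check against time-matched vehicle, then multiply that fraction by your model's pacemaker count.

Because the 90-minute figure is weakly established, verify it by voltage clamp under the same depth, flow and temperature. Measure the slowly developing inward current during 1.5-second steps from −60 to −130 mV, and use the exposure at which its loss levels off near 100%.

Vary the resulting fraction in your simulations, since extended ZD7288 treatment has other targets. Also, survival does not establish a sodium mechanism. That needs its own timed test, and 10 µM riluzole can leave block incomplete after an hour.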